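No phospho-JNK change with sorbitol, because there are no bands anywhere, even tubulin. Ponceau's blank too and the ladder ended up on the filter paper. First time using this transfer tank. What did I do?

You almost certainly transferred backwards, with the sandwich, cassette or leads reversed. Check which paper caught the ladder:

1. If it was beside the gel, the direction was wrong. Stack from the negative side (usually black): sponge, paper, gel, membrane, paper, sponge. The membrane must face the positive (red) electrode.
2. If it was behind the membrane, the protein didn't bind or went through. Wet PVDF in methanol first, use 20% methanol in the buffer, and try 100 V for an hour, kept cold.

Rerun your leftover lysate, as the sorbitol treatment may well have worked. Next time, lift a corner to check that the ladder is on the membrane before dismantling, and confirm with Ponceau before using any antibody.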